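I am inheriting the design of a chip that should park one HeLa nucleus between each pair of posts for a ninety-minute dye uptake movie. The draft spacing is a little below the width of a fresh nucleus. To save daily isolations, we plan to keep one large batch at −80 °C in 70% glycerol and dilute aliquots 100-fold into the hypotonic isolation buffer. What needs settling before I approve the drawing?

My worry is that the nuclei could slip between the posts. Returning them to their buffer doesn't promptly return them to size: on glass, they come out about a quarter slimmer and a third lower than fresh nuclei. Ours will be suspended and watched for much longer, and I can't say how much of that difference carries over.

So I'll make fresh, glycerol-only and glycerol-frozen portions from a single isolation. I'll measure some 20 suspended nuclei from each by brightfield in the running buffer, first at five minutes and then at ninety.

Matching widths would let me keep the spacing. Recovery over time would mean equilibrating before loading. If glycerol alone leaves a lasting gap, another storage medium is worth trying.

For a persistent gap, I can pencil in 0.74 of the fresh width and 0.67 of the fresh height, though neither has been put to the test as a design rule. Approval waits until I can set the spacing from the batch we will actually load.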